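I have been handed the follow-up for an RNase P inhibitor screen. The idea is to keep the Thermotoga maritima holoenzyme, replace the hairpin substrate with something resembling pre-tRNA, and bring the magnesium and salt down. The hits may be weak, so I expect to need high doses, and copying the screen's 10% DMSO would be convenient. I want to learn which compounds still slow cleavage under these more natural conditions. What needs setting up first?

First I need to know what the solvent does on its own. This enzyme is unaffected by 30% DMSO on a minihelix in high Mg²⁺ and salt, yet working experience with the mimic in the leaner buffer allows only about 2%. If all my controls contain DMSO, I will never see the lost activity.

So I will leave out inhibitors and measure initial rates three times each in plain buffer, 10% DMSO and 10% PEG 200. Each mixture gets intact and completely cut substrate standards, so that I don't mistake a dimmer dye for a slower enzyme. Plain buffer has to give obvious cleavage.

If DMSO matches it, I can keep DMSO. A repeatable slowdown would tell me that the solvent inhibits, though not how. My replacement would be PEG 200, whose support comes from use in mimic dose curves rather than from side-by-side rates. If it costs activity or won't dissolve the hits, I will make stronger stocks and titrate DMSO down. If it passes both tests, I will dose in 10% PEG 200 and keep plain-buffer wells on every plate.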